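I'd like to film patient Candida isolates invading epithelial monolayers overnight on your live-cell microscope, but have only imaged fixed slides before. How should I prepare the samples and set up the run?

Start with a pilot using one isolate, SC5314 and an uninfected well, once we've confirmed containment arrangements for live patient isolates.

1. Grow cells to confluence in a chamber slide with a #1.5 coverslip bottom.
2. Equilibrate the microscope for two hours at 37 °C with humidified 5% CO2 to limit drift.
3. Add washed yeast in warm, phenol red-free medium at an MOI around 0.01 to 0.05, since hyphae soon crowd the field. For vaginal C. albicans, use serum-free RPMI-1640 if your cells tolerate it, as many isolates barely filament in DMEM even when SC5314 does. For other isolates, pilot both media.
4. Allow 20 minutes for settling, then mark four positions per well.
5. Image in phase contrast at 20× every 5 to 10 minutes for 16 hours, using hardware autofocus. Watch the first few rounds before leaving.

Hyphae above and inside cells look similar, so confirm invasion by fixing afterwards and staining external fungus with fluorescent concanavalin A, without permeabilising.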